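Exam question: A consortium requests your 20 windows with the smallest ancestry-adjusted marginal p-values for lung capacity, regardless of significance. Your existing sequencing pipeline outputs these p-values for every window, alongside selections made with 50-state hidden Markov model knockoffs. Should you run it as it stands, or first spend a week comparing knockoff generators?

Model answer: Confounding by ancestry is the familiar worry, but the requested adjustment is already included. More relevant is the pairing of manufactured controls with a score that collects signal from correlated neighbours. Controls that collect too little let null candidates through. Probably for this reason, these knockoffs can exceed a false discovery target for common and rare variants alike, where sequential regression knockoffs meet it. Claiming an error rate would require validating generator and score together.

For that failure to matter, though, the answer must depend on the knockoffs. The consortium's list depends only on p-values from real genotypes, so every generator gives the same 20 windows. Run the pipeline as it stands, sort by p-value and send the top 20.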